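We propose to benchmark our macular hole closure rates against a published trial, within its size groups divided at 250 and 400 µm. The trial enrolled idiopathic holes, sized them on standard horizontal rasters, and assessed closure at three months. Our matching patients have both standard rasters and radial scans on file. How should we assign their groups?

Review: Sizing an irregular opening from slices in one direction invites an underestimate, since its longest span may run elsewhere. Macular holes are usually widest off the horizontal, so rasters read about 13% below the waist of the widest meridian, and borderline holes drop a group.

That misleads when the reading is taken as the anatomical size, or set against a radial one. Your benchmark, however, was itself built from standard horizontal rasters. Its groups carry the same shortfall, and matching its method compares like with like.

Use your rasters in the ordinary way. Choose the widest horizontal slice, measure its narrowest gap parallel to the pigment epithelium, and apply both cutoffs to the unadjusted values.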